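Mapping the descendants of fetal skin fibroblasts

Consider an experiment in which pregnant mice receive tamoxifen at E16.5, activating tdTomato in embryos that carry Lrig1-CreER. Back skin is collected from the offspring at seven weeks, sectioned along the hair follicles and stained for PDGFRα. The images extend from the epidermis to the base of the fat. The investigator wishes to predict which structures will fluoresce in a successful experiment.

The prediction depends on recombination efficiency, which should be measured in a pilot litter. Sparse induction chiefly marks arrector pili and dermal papilla. Efficient induction also labels papillary dermis, abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells among the adipocytes. Thus, although Lrig1 conventionally defines the upper lineage, reticular dermis cannot serve as a negative control. Use uninduced animals for that purpose. Because this pattern is documented in few mice, measure its extent locally, dividing tdTomato+ PDGFRα+ cells by total PDGFRα+ cells in each compartment of each animal.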